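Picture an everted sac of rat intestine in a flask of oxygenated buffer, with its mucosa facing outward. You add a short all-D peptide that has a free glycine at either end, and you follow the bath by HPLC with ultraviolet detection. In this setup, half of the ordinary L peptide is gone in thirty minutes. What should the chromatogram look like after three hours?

If you predict an almost unchanged peak, you could be eightfold too high. Glycine is its own mirror image, so mucosal enzymes can still trim those ends, even beside D-residues. Instead, double the L half-life to sixty minutes and calculate 2^(−t/half-life). Three hours leaves one eighth. Look for products shortened at either end or both, because the largest fragment peak may be a new one. This doubling is a rough guide, and laboratories report mixed results, so check it with several samples during the first two hours.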